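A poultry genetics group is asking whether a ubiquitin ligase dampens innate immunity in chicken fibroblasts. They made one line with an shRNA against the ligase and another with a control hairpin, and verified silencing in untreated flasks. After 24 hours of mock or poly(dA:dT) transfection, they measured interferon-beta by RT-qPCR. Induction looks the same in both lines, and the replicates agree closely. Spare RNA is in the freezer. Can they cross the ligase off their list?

**1. What would a quick verdict of "no effect" get wrong?**

It would assume that silencing in untreated flasks lasted through the assay. A stimulus can bring a silenced transcript partly or fully back, erasing the contrast being tested. Close replicates cannot reveal that bias. Checking whether the ligase is inducible in control cells is also insufficient, because its level can stay flat there while recovering in the hairpin line.

**2. How should the group use the frozen RNA?**

The essential measurement is the ligase transcript in the stimulated samples.

First, assay the ligase, interferon-beta and a stable reference in the same RNA from all four groups. Second, calculate ΔCq for each gene by subtracting the reference Cq. Third, calculate the ligase fraction remaining, R = 2^−(ΔCq_knockdown − ΔCq_control), separately for mock and stimulated cells. A two-cycle gap means that a quarter remains, and no gap means no knockdown. Fourth, test the hairpin-by-treatment interaction on ΔCq for both genes. Finally, plot every group relative to mock-treated controls to see which line changed.

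**3. What should follow?**

If stimulated R approaches 1, the ligase stays on the list. They should test a knockout or an acute inhibitor, since neither relies on RNA interference, and overexpress the ligase, which should blunt induction if it is a suppressor. To keep using the hairpin, they should track mRNA and protein across times and doses, seeking lasting depletion with a measurable, unsaturated response. Any claim about STING needs cGAMP or STING knockout, because poly(dA:dT) can also engage RNA sensing.

If protein stays low throughout, they should consider saturation, bypass, redundancy or a true lack of effect. Support for rebound is limited to sparse mRNA evidence in human cells, so it must be checked in chicken cells. Finding it would not distinguish interferon feedback from impaired silencing or transfection effects.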